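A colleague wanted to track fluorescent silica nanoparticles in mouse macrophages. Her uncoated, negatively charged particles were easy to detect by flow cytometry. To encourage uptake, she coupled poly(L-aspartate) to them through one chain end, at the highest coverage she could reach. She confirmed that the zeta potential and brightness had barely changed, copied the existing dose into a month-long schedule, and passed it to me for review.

Keeping the established dose is the natural first choice, since an unhelpful coating seems likely to leave binding unchanged. However, a coating can also cover a surface that cells already bind, and zeta potential will not reveal that loss.

On liposomes, dense end-grafted poly(L-glutamate) can cut association about tenfold, while adsorbing it over a polycation can raise it about as much. Those estimates rest on one ovarian cancer line. Grafted hyaluronan, by contrast, can increase uptake in CD44-rich cells. None of this settles what poly(L-aspartate) on silica will do in macrophages.

I recommended measuring the effect before scaling up. She should test uncoated particles at her standard dose alongside coated ones at 1, 3, 10 and 20 times that dose. After subtracting untreated-cell fluorescence and correcting for brightness, she should divide coated signal per dose by the uncoated value, using only linear-range points. This ratio, r, suggests a dose multiplier of 1/r, subject to acceptable viability and wash background. A low plateau would favour returning to uncoated particles or testing an adsorbed coating.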